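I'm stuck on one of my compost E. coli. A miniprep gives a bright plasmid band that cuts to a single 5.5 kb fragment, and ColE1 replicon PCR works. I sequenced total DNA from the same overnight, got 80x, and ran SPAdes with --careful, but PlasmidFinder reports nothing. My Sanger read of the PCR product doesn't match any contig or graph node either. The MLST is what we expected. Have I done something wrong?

Probably not. My best bet is that the plasmid is in your reads but SPAdes dropped it, possibly because its depth is so different from the chromosome's. The contigs and final graph come from the same cleaning process, so a whole plasmid can vanish from both, even at 80x. PlasmidFinder alone could miss a divergent replicon, but that wouldn't explain your Sanger sequence being absent from the graph.

The quickest test is to map the raw reads to your quality-trimmed Sanger sequence with BWA-MEM or Bowtie2 in local mode. The depth separates the likely causes:

1. If depth is in the hundreds or thousands, the assembly lost it. Rerun SPAdes from the reads with --plasmid, or try Unicycler. If that fails, randomly subsample to between 1% and 10% of the reads with seqtk, using the same seed for both files and aiming for 50x to 100x on the plasmid. Look in Bandage for a circle of about 5.5 kb containing your Sanger sequence.

2. If the raw reads map but the reads you gave SPAdes don't, preprocessing removed it. Check for a vector or contaminant filter, since many cloning vectors have ColE1-type origins, and reassemble with only adapter and quality trimming.

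3. If almost no raw reads map, it never reached the library. Plasmid loss is unlikely from the same overnight, but extraction by spooling or high molecular weight size selection can deplete small plasmids. A swap with another isolate of the same ST is also possible. Run your ColE1 PCR on the exact DNA you submitted. A negative points to the extraction or a tube mix-up, while a strong positive points to library preparation or sample tracking.

If you mainly want the sequence, send the miniprep for whole-plasmid Nanopore sequencing, which usually costs about as much as a few Sanger reads and takes a few days. Mapping your Illumina reads back to it will then polish it and give you a rough copy number.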